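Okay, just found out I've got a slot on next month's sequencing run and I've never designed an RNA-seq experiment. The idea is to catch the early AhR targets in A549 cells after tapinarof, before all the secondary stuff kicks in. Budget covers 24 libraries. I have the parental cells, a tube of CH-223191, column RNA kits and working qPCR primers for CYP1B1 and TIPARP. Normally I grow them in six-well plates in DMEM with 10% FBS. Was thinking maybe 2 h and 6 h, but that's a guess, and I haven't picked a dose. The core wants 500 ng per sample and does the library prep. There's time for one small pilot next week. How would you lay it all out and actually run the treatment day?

Keep 2 h for early targets and 6 h for slower ones. Run vehicle, tapinarof, CH-223191 and both together at each time, on three separate days, giving 24 libraries.

1. Pilot vehicle and 0.01, 0.1, 1 and 10 µM tapinarof at both times, with and without 10 µM antagonist. Choose the lowest dose giving strong, blockable CYP1B1 and TIPARP induction. If induction is weak and antagonist alone markedly lowers both transcripts, even day-old medium may be activating AhR. Pilot a few wells in pure adult human serum as a fallback, since PBS would add starvation responses.
2. Seed about 300,000 cells per well the day before. Avoid changing medium on treatment day, since fresh DMEM can activate AhR and FBS suppresses this inconsistently.
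3. Add antagonist or vehicle for one hour, then tapinarof or vehicle, keeping total DMSO at 0.1%. Stagger dosing to match harvesting.
4. Lyse directly in the wells and extract with DNase treatment. One well should comfortably supply 500 ng.
5. Confirm induction by qPCR, then request one batch of stranded poly(A) libraries at 25 million reads each.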